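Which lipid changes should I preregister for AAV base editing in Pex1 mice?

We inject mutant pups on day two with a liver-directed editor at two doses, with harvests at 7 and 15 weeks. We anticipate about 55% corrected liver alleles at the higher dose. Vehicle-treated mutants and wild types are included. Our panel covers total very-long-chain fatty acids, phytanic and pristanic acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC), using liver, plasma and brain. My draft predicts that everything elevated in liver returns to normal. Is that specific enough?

Your draft is likely to be wrong for C26:0-LPC. Predict roughly zero reduction in both liver and plasma, even if total hepatic C26:0, histology and gene expression become nearly normal.

Start by listing what each assay measures and where that material comes from. Total C26:0 sums free and esterified chains after hydrolysis. C26:0-LPC is so small a share that it can stay put while the sum falls. Its level also reflects phospholipid synthesis, acyl remodeling, lysophospholipases, clearance into bile and perhaps supply from unedited blood-forming cells. The reason it persists is unsettled.

Next, register separate predictions for week 15:

- Phytanic and pristanic acids come from food and should normalize in liver and plasma. They may also drop in brain.
- Hepatic C27 bile acid intermediates should normalize. Mature bile acids may not separate your controls.
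- Total very-long-chain fatty acids are mostly endogenous. They should approach wild type in liver and stay unchanged in brain.
- Plasma total C26:1 should drop substantially, and total C26:0 only a little.
- C26:0-LPC should resemble vehicle at both doses.

Name the responsive markers as your efficacy endpoints, and save tissue for total fatty acids and bile acid intermediates from every mouse tested for LPC.

Wherever age-matched controls differ, report rescue as (vehicle − treated) / (vehicle − wild type), with a confidence interval. One means full rescue and zero means none. Compare doses and harvests, because editing can keep rising at a low dose and fatty acid rescue can catch up. Do not expect LPC to follow.

Finally, state how you will interpret flat LPC. With good editing and recovery of the peroxisomal membrane protein ABCD3, histology and responsive lipids, it does not indicate failed correction. If those are also poor, suspect undertreatment.

This guidance rests on one model through 16 weeks. It does not establish that the elevation is lasting or benign, and the marker remains useful for diagnosis.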